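A dark spot on an S9.6 antibody blot invites the conclusion that DNA:RNA hybrids are abundant. Yet the antibody also binds double-stranded RNA, which survives routine cleanup and can produce the spot unaided. Careful users digest that RNA away, then count only what a hybrid-specific enzyme removes.

Polymer chemists can be similarly misled about how much material they have attached to cellulose. Free crosslinked particles come down with it on precipitation and add to its infrared signal, so they must be separated beforehand. Both procedures accept more kinds of material than the name of the result admits.

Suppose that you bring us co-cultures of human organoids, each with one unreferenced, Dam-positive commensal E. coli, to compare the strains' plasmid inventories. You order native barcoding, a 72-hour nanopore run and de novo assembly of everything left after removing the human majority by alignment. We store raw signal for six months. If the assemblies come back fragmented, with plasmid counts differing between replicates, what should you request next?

We would look first at the entry rule, because "anything left" is as undiscriminating as that antibody or that precipitation, and impostors add to the total. Here they are human repeats and probably poor reads. They make coverage seem generous while tangling contigs, and the repeats can lengthen your inventory with false plasmids.

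Unlike the bench remedies above, ours needs no new preparation. Ask us to basecall the stored signal for Dam 6-methyladenine, which distinguishes bacterial reads from merely unmapped ones without a strain reference. We suggest initially keeping non-host reads with a minimum of three confident Dam sites, at least half methylated, and tuning that cutoff against your human-aligned reads. After reassembly, check every proposed plasmid for methylation and for matches to human repeats. Short or site-poor plasmids can fail this filter, so search the rejected reads and run PCR before reporting that a strain lacks one.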